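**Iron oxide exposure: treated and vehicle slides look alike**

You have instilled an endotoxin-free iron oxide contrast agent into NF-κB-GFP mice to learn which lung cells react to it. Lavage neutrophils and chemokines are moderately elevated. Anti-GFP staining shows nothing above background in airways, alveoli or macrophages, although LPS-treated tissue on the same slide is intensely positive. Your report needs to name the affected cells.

**Likely cause:** The response may be too weak for the stain. A working LPS control does not test sensitivity to mild sterile stimuli, so these slides exclude no cell type.

**Remedy:** Switch the deciding assay to qPCR of isolated cells.

1. Choose the harvest time from a whole-lung expression time course, and add early macrophage collections.
2. Prepare at least four independent samples each for agent, time-matched vehicle and LPS.
3. Recover leukocytes and CD45-negative, fibroblast-depleted epithelium from dispase digests, and check purity. Clear lavage macrophages of neutrophils by sorting or two hours of adherence.
4. Quantify Nfkbia, Nfkbiz, Cxcl1, Cxcl2, Cxcl5, Tnf, Il1b and Nos2 against Actb and Hprt. Express each as 2^(−ΔΔCt) relative to the same fraction from vehicle animals.
5. Name any fraction with consistent increases in several genes as responsive, despite its blank staining.

**Verification:** The induced chemokines should match those in lavage. If no fraction accounts for them, consider cells lost during digestion. This staining problem is sparsely documented, and more sensitive detection might work, but your conclusion need not wait for it.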